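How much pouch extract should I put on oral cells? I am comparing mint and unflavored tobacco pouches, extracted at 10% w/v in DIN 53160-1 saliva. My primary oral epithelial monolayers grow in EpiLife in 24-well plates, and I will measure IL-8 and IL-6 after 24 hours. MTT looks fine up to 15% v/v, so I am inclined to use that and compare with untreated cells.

Choose the percentage from the cytokine response to pouch-free saliva. MTT cannot settle this, because DIN saliva can raise IL-8 by an order of magnitude, and IL-6 as well, in fully viable cells. Even 5% may be too much.

Decide what departure from baseline you will accept, given your control variability. Then compare 1, 2.5, 5, 10 and 20% blank saliva with medium, assaying supernatants neat, 1:5 and 1:25. Use the highest level whose blank-to-medium ratio passes for both cytokines. Bring all pouch doses to that saliva content, divide by the corresponding blank, and also report concentrations and background.

Should every level fail, extract in EpiLife or try full-thickness tissue with saliva containing mucin and enzymes. Tissue seems largely spared the IL-8 rise, but it still needs blanks because IL-6 can decrease. If you change recipe or load more tobacco, measure nicotine and nitrosamines, since recovery can fall.

The supporting evidence is narrow, so check several donors and verify that a known inflammatory stimulus stands out above your final blank.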